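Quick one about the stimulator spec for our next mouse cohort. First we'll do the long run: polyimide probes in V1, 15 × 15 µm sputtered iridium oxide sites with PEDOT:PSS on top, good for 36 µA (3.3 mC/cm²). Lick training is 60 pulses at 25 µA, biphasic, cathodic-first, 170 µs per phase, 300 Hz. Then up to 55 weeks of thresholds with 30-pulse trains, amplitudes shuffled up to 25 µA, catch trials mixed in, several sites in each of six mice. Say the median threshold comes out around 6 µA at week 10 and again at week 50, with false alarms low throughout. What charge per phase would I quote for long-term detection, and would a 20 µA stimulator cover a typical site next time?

Your charge per phase is current times pulse width, so 6 µA for 170 µs gives 1.02 nC, or about 0.45 mC/cm² on a 225 µm² site.

I did consider whether residual charge could build up at 300 Hz and degrade the films. To matter, it would have to push the electrode to potentials that drive electrolysis. Your pulses are biphasic, the trains last only 0.1 to 0.2 seconds, and even 25 µA is about 1.9 mC/cm². That is below your rating, although I get 2.7 mC/cm² for 36 µA at this width, so the 3.3 figure may assume a longer pulse. With normal charge balancing and discharge between trains, substantial damage is unlikely, and unchanged thresholds at week 50 would argue against any that affects your answer.

The other consideration is whether failed sites drop out of the median and flatter it. You would need to lose around half of them before the typical site exceeded 20 µA, and that would be obvious in your records. Just give the fraction still responding alongside the median.

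I would quote about 1 nC per phase as the median detection threshold at both 10 and 50 weeks, for 30-pulse trains at 300 Hz and 170 µs per phase. A 20 µA stimulator delivers 3.4 nC per phase, so with comparable compliance voltage it covers a typical site with roughly threefold headroom. It could miss the occasional high-threshold site, and you would need to lower your 25 µA training amplitude.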